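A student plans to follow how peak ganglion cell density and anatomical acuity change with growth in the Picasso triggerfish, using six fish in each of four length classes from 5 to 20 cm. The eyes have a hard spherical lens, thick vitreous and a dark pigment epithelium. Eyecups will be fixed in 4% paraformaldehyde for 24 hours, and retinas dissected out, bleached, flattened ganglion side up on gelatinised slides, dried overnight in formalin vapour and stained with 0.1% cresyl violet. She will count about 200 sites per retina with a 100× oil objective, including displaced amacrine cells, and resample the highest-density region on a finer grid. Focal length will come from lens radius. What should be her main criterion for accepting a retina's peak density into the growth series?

It is tempting to accept a retina when the sampling error is low, say a coefficient of error below the conventional 0.1. With 200 sites and finer resampling we will probably achieve that, but it only describes the precision of counting whatever is visible. We need to ask whether the cells get that far.

Fixation can shrink the tissue, although identical treatment and subsequent adhesion to gelatin should limit differences. During dissection, the thick vitreous is more troublesome. If we pull it away, it may take patches of the ganglion cell layer with it. If we leave it, it may dry into a film that impedes staining and obscures cells. Either could lower the count or shift the apparent peak, and the difficulty may vary with eye size, producing a false growth trend.

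Bleaching should deal with the pigment. Drying then compresses the layer, so tightly packed or stacked cells may become hard to separate exactly where density is highest. A finer grid cannot recover cells that are missing or indistinguishable. Including displaced amacrine cells makes our acuity an upper estimate, but that is a limitation of the whole series and cannot identify a bad specimen. Likewise, lens radius is a reasonable basis for focal length with a spherical lens, and it has no bearing on count quality.

Her main criterion should therefore be that the peak region and its surroundings have an intact, evenly stained ganglion cell layer, with individual cells resolvable through its full depth at 100×. Density should fall away from the peak through readable tissue, rather than ending at a tear or pale patch. She should make that judgement on coded slides before calculating acuity. I am fairly confident in this priority, although we cannot yet say how many retinas will fail it.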